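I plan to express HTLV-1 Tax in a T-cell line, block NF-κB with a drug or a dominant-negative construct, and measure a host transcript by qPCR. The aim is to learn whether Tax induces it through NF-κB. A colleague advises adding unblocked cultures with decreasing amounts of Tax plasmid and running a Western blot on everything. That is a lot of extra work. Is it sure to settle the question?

It is a sensible, though unproven, way to test one rival explanation, and it cannot guarantee an answer.

Without it, you could mistake a shortage of Tax for a requirement for NF-κB. In transfected Jurkat cells, NF-κB activity stabilizes Tax. ACHP, dominant-negative IκBα and NF-κB-defective Tax mutations all lower the protein, even with an NF-κB-independent promoter and nearly normal mRNA. Your two treatments could therefore agree for the wrong reason.

Labs have had differing results, so begin with the blot. In three independent experiments, confirm blockade and viability, and measure Tax in the cultures supplying your RNA, using a loading control and the linear range. A clear, unchanged band lets you interpret the qPCR normally.

If Tax repeatedly drops, then yes, do the extra work. Hold total DNA constant, verify similar percentages of Tax-positive cells, and plot induction against measured Tax. Provided the matching Tax level still induces the gene well, take a blocked sample far below the curve as support for an additional NF-κB role, subject to stress and off-target controls. If it sits on the curve, report that Tax loss could account for the result.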